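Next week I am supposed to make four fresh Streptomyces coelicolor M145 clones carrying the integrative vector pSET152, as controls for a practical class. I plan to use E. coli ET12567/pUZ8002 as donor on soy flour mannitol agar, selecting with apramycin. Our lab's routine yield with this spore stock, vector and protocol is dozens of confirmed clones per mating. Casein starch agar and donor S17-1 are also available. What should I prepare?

The choice of agar and donor becomes a problem when the customary pairing leaves a strain short of clones. That happens in Streptomyces sp. MC1 with plasmid pSC001, where matings fail on soy flour mannitol and succeed on casein starch, and where S17-1 typically raises the casein starch yield 10- to 30-fold over ET12567/pUZ8002. It is why I would try all four combinations on a new isolate.

Here, though, the same stock, vector and protocol already supply dozens of clones, and I need four. Whatever lies behind MC1's behavior, it isn't preventing this mating. I'll follow our routine.

1. I'll pour soy flour mannitol plates containing 10 mM MgCl₂.
2. I'll grow the donor carrying pSET152 under selection, then wash the cells so that their antibiotics don't reach the spores.
3. I'll heat the spores at 50 °C for ten minutes and pregerminate them in broth as our protocol directs.
4. I'll mix spores and donor in our normal amounts and spread them, along with the usual control lacking the vector.
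5. After 14–20 hours at 30 °C, I'll overlay with nalidixic acid to hold back the E. coli and apramycin to select recipients, at our established doses.
6. When the colonies have grown, I'll pick several well-separated ones and restreak them on selective agar.
7. I'll finish with our standard PCR across the two vector–chromosome junctions and make spore stocks from four confirmed clones.

A higher yield would give the class nothing it needs, so the other agar and donor can stay in storage. I'll pour soy flour mannitol and start the ET12567/pUZ8002 culture on Monday.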